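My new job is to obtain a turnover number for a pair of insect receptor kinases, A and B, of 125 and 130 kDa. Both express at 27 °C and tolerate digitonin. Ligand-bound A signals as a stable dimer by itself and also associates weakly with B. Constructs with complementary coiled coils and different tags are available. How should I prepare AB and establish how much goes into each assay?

Two possible assemblies here differ by just 5 kDa. Any method that sorts on one property merges things that match in it, and the total acquires the name of whatever was sought. I remember this from transcription mapping, where an RNA that starts late and overruns its stop can pass for one that started earlier.

I could similarly count AA as AB, inflating AB's turnover if AA is faster and depressing it if slower.

I'll use the coils, both affinity steps and gel filtration, but then measure composition. For EGFR/HER2, that sequence can inexplicably leave about as much homodimer as heterodimer. The evidence is narrow, but enough to make me check. Quantitative mass spectrometry will give the molar A:B ratio, R, and, if only AA and AB are present, the AB fraction f = 2/(R + 1). With AA assayed separately, and assuming independence, k_AB = [k_obs − (1 − f) × k_AA]/f. Replacing EGFR's dimerization arm selectively disrupts its homodimer, but for an equivalent cross-check I'll need to find and validate my own mutation.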